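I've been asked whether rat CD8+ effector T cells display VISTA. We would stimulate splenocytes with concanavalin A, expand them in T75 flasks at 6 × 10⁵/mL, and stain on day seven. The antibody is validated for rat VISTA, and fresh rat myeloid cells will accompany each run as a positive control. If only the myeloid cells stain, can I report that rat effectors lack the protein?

Most people would ask whether the antibody recognises the rat protein, but the validation and positive control cover that. What bothers me is describing a whole cell type from a single culture condition, chosen for growth. A trait that varies with the surroundings will look permanently absent if I only ever look where it is switched off.

My single condition is a sparse flask, and there is reason to distrust it. In mice, activated CD8+ cells keep surface VISTA for 72 hours or more when dense, but lose it within 24 hours of seeding under about 3 × 10⁶/mL. With no known mechanism, I can't say that rats do the same. If they do, I'd be reporting our splitting routine as a feature of effector differentiation.

So a negative would apply only to cells grown this way. To go further, I'll maintain a culture at 3 × 10⁶/mL or above from the start, exchanging part of the medium as needed. From it I'll seed 96-well plates at 0.5, 1, 2, 3 and 5 × 10⁶/mL, checking viability and staining against an isotype beforehand, a day later and on day seven. If signal survives only in the denser wells, I'll report expression as density dependent.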